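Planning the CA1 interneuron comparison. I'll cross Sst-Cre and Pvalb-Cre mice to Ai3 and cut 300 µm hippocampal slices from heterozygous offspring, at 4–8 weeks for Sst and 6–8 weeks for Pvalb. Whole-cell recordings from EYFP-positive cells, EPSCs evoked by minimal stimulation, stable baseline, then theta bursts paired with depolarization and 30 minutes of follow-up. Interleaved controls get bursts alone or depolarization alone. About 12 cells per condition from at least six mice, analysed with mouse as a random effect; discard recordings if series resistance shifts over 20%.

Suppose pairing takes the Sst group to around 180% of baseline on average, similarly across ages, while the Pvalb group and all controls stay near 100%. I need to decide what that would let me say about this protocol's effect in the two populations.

The first thing I'd weigh is what your labels capture. Sst-Cre marks O-LM cells along with bistratified and other types, while Pvalb-Cre marks basket, axo-axonic and bistratified cells, plus some O-LM cells. Ai3 also records past Cre expression. That overlap would tend to make the groups more alike, so it wouldn't create a gap of 80 percentage points, although it does prevent you from assigning the effect to one anatomical type.

The unequal age ranges would matter if the youngest Sst mice carried the potentiation. You have it similar across ages, so that explanation fails, and showing the comparison at 6–8 weeks will make this clear.

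Whole-cell dialysis can wash out plasticity, and could in principle affect Pvalb cells more. It would have to abolish their potentiation while leaving a large Sst effect intact. With the same internal solution and similarly short times from break-in to induction, I wouldn't favour that explanation, and your claim concerns these recording conditions anyway.

Provided the direct population-by-condition comparison supports it, you could say that theta bursts paired with depolarization potentiate EPSCs to about 180% for at least 30 minutes in Sst-Cre-labelled CA1 cells on average, with no detectable net change in Pvalb-Cre-labelled cells. The controls show that neither component suffices alone and argue against recording drift. That is a pairing-dependent, population-selective LTP under your protocol. It leaves open whether every Sst cell responds and whether Pvalb cells would potentiate with a different induction.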